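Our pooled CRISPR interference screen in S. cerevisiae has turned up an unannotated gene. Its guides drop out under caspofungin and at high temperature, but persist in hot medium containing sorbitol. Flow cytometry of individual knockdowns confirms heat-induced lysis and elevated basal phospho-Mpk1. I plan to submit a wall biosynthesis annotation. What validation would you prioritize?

Check for excess turgor first, because accumulated glycerol can give this profile even with a fortified wall. Compare the knockdown with a nontargeting control for Zymolyase lysis rate, including enzyme-free samples, and for unstressed intracellular glycerol normalized to density. Then repeat the knockdown in cells lacking both GPD1 and GPD2. Slower lysis by the enzyme, raised glycerol and disappearance of the phenotypes indicate glycerol homeostasis. Submit your annotation if you instead find faster lysis, normal glycerol and persistent phenotypes. Otherwise, report only that the wall is continually stressed.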